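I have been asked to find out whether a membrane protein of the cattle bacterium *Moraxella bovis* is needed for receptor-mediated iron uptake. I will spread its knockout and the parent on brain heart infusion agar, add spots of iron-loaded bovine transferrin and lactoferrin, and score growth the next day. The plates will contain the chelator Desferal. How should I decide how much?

These receptors are fussy about host species, but both proteins are bovine, so that is covered.

What bothers me is removing one part and watching only the end product. If another path leads there, the missing part will seem unimportant. Golgi export behaves this way: without the sorting factor AP-1, cargo still drains out through apparently unsorted tubules.

My equivalent of those tubules would be iron reaching cells without the receptor. In *M. catarrhalis*, a transferrin-receptor mutant grows normally at 20 µg/ml Desferal although the lawn is gone, probably because transferrin lets some iron go. I can only suspect this in *M. bovis*, but it could make me discard a necessary gene.

So lawn suppression won't set my dose. I'll obtain a receptor-null mutant for each protein and plate it beside the parent across 10–50 µg/ml, extending the series if necessary. For each protein, I'll accept only doses where that mutant fails and the parent grows strongly. Then I'll test my knockout at both extremes, since severe chelation can make a merely helpful gene look essential.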